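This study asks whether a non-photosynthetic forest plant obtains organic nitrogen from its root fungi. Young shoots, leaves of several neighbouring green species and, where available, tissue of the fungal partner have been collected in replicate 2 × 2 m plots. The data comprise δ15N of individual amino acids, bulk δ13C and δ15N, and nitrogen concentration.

Glutamic acid (Glu) and phenylalanine (Phe) will be analysed separately. The usual trophic position calculation assumes that Phe preserves its source's δ15N. In fungus-fed plants, Phe can lie roughly 10–20‰ above the fungus while Glu barely moves, so their difference looks autotrophic.

1. For each amino acid, we will calculate ε = δ15N(target) − mean δ15N(autotrophs in the same plot).
2. We will also calculate plant minus fungus for each, preferably using pure fungal tissue.
3. We will consider uptake supported if both ε values are positive beyond the variation among references and Phe is more enriched than Glu relative to the fungus.
4. We will check that the fungi score roughly 2–3 using TP = (Glu − Phe + 8.4)/7.6 + 1, and compare our conclusion with the bulk data.

A plant TP near 1 will not count against uptake. Values of ε near zero will give no support, although inorganic uptake can dilute a real signal. The expected fungal offsets rest on little evidence, and proving transfer would require tracers.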